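## The Trh/tsh flip-out also labels brain neurons

In adult Drosophila, combining the serotonergic driver Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> does not confine expression to the ventral nerve cord (VNC). This intersection is meant to remove the Gal4 repressor Gal80 only outside the brain. Most brain expression disappears, but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons remain labeled. Treating the line as "VNC-only" therefore risks crediting the VNC with a brain effect.

## Longer sips do not locate the responsible cells

In starved flies, optogenetically activating the intersection lengthens sips, whereas activating the full Trh-Gal4 population, or its brain portion using tsh-Gal80, shortens them. This reversal does not place the effect in the VNC, because a few brain cells could act oppositely to the brain population as a whole.

One untested explanation is that the SEL cells, which resemble sugar-responsive neurons in position, help promote feeding. Alternatively, VNC neurons alone could lengthen sips, perhaps by slowing locomotion. Attribute the effect to the combined population until the groups are tested separately.

## Image the brain before naming a location

If you use a tsh intersection to localize a behavior, image the tagged effector in the brain and VNC of several flies of the behavioral genotype. At identical settings, include the full driver as a positive control and siblings lacking the effector to show background.

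If brain cell bodies are labeled, credit the combined population. If only VNC cell bodies appear and the positive control shows clear brain cells, call the line VNC-restricted within detection limits. Imaging cannot show whether residual cells affect behavior.

## Separating brain and VNC contributions

If you need a location, first try blocking the remaining brain expression, confirming that it is gone and VNC expression is unchanged. Test these flies starved, beside the original intersection, each with unlit controls. If sip lengthening persists at full size, pursue the VNC. If it shrinks or disappears while the original intersection still responds, pursue the SEL and PLP cells too.

## When the VNC label is justified

Residual labeling is established for this particular flip-out, and other driver combinations need their own imaging. Sip lengthening is established in males starved for about a day and eating 5 mM sucrose. Activating the intersection barely changes feeding in fed flies.

The line is fine for mapping the VNC cell bodies it labels. For behavior, reserve "VNC-restricted" for lines with no detectable brain cell bodies. Otherwise, name every labeled group in your conclusion.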